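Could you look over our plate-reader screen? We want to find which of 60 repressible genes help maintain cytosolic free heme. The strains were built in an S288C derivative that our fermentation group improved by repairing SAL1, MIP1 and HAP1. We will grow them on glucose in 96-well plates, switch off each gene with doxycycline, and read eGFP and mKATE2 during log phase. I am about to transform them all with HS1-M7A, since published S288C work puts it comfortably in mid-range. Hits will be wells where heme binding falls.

Hold the transformations, because the HAP1 repair probably changes which sensor you need. The published mid-range baseline depends on the broken allele in ordinary S288C. Restoring Hap1 lowers free heme without making cells deficient, apparently in large part through cytosolic catalase, which removes heme-mobilizing peroxide. M7A may sit at its floor in every well, so true hits would resemble controls.

1. Confirm the repair in the parent of your collection. If it is there, plan on HS1 for this screen. M7A would suit a search for large increases.

2. Put each sensor into that parent. Subtract the fluorescence of sensor-free cells from both channels and calculate R as eGFP/mKATE2.

3. On the same reader, measure R_empty in heme-depleted cells and R_full in permeabilized, hemin-saturated cells. Calculate occupancy as (R − R_empty)/(R_full − R_empty).

4. Run one untreated pilot plate with independent cultures carrying each sensor. Choose the one whose distance from empty most clearly exceeds replicate noise. My rough expectation is 70% for HS1 and under 10% for M7A, but this borrows from limited W303 data, and M7A can run considerably higher. HS1's advantage is inferred from baselines, so let your plate decide.

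5. Accept a very low M7A reading as normal if HS1 is substantially loaded. If occupancy is surprisingly high, consider peroxide and assay catalase activity.

6. Screen with the chosen sensor, comparing each strain with and without doxycycline and calibrating in each strain. Keep cultures in log phase, since other conditions need their own pilot. Use the repaired parent as your reference, especially for kinetics, because cells lacking Hap1 deliver new heme more slowly.

7. Assay total heme in the hits, as it need not follow free heme. Report the sensor results as occupancy, which avoids assuming an affinity and a heme oxidation state.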